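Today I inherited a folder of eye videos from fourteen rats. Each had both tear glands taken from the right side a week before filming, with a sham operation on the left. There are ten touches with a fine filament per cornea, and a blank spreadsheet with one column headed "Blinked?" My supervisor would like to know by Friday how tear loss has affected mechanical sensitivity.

What would a yes in that column mean? It could be a blink under the filament or a blink after it lifts. This soon after surgery, the former can become scarcer while the latter becomes common, so one column could tell me sensitivity rose when the pressure response actually fell.

I need the contact and departure frames for every touch, since hand-held presses vary in length. A closure starting between them goes in a pressure column, even if it pushes the tip off. A fresh closure just after departure goes in a release column. I will try half a second for that window, but it is only a guess until I have checked blinded clips and equally long stretches without a touch.

My main result will be the percentage of valid touches with a pressure blink. Beside it I will put the percentage with only a release blink, and then their sum. The reversal is not well established, so I will look for it without assuming it. If it appears, Friday's summary will say reduced pressure responses with increased release blinking of unknown cause.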